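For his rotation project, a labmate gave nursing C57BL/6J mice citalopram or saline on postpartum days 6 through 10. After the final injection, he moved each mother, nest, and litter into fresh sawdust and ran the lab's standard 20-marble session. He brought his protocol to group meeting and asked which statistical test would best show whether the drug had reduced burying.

Keeping families together is the customary way to limit stress, but it holds burying near one marble, whether the cage is fresh or familiar. No statistical test can recover a decrease that had no room to occur.

He should rerun with dams alone for a fixed interval and pups warm in another room. Repeated low-dose citalopram can then lower burying to about the pups-present level, although nulliparous females may not respond, so they cannot supply his baseline or dose. Support is limited, and he should first verify that separation lifts untreated dams' counts.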